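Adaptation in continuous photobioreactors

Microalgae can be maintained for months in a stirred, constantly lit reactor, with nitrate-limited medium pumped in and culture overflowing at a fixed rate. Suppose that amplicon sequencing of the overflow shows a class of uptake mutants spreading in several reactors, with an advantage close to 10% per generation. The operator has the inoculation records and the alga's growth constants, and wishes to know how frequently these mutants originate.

Such a reactor is a chemostat, and the origination rate should come from a model of its actual operation. The familiar Wright–Fisher model leaves out the initial grow-up, the dependence of growth on nitrate, and the overlap between generations. Under strong selection it can trace the data and return the correct advantage while placing the rate, along with its credible interval, too high. Matching effective population size does not cure this, and competing the strains tests only their fitness.

Represent the ancestor, the uptake mutants and other beneficial mutants. Let each divide at rS/(S + k), where r is its maximum growth rate, S is nitrate and k is the half-saturation constant. Track nitrate supply, consumption and outflow. From inoculation onward, draw Poisson counts of births, losses and mutations over short intervals. Use 10,000–100,000 such simulations to train a neural posterior estimator, and analyze the reactors individually.

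To retain Wright–Fisher, first fit it to simulated reactors with known rates, then divide out the excess you find. Threefold to fivefold is a rough expectation, but it has narrow support and needs recalibrating for an algal system.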